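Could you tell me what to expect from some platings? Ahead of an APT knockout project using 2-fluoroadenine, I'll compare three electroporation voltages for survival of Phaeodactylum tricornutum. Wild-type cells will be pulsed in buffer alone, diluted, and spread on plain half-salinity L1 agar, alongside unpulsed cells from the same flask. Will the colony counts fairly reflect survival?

Differences in culture health would be the usual concern, but drawing every sample from one flask takes care of that.

Your plan does resemble one in which the plate itself depresses the count. A medium that seems adequate from work on the parent strain can recover new mutants poorly. In this diatom, fresh APT knockouts selected on 10 µM 2-fluoroadenine come through substantially better with 5 µg/ml adenine, for unknown reasons.

That finding concerns edited cells facing the drug, however. Yours receive only buffer and go onto drug-free agar. Plain medium is the right place to measure their viability, and adenine would inhibit them.

So yes, expect a fair comparison, probably with fewer colonies at the harsher settings. Use the plain agar as planned, correct for dilution, and express each count as a fraction of the unpulsed control.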